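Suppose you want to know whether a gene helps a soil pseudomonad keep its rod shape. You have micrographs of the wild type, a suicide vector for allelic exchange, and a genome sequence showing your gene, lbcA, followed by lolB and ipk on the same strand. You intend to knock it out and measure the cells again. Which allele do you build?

Replace the gene with a gentamicin cassette that points along the operon, carries its own promoter and has no terminator. Then leave it there. Those two neighbors are essential, and even an in-frame deletion can remove an internal promoter or destabilize their message, leaving you only wild-type survivors. In *Pseudomonas aeruginosa*, this locus resists in-frame deletion and accepts the cassette only facing forward. That evidence comes from one strain, and rescue by the cassette's promoter is an untested explanation, so compare your mutant's lolB and ipk transcripts with wild type.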